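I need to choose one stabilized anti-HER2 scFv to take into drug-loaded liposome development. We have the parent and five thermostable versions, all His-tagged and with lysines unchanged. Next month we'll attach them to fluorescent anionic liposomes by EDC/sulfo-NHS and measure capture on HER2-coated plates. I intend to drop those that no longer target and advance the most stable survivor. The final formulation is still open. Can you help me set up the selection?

Before dropping any fragment, test whether it binds HER2 uncoupled. Run an ELISA dilution series beside a working fragment, detect the shared His-tag, and include wells containing only blocker. If both bind, keep the candidate and suspect the conjugation. If the candidate fails, look at folding and aggregation and repeat with newly purified material before blaming the stabilizing changes.

The reason is that direct coupling to anionic liposomes can remove a functional protein's binding signal, and matching lysines do not rule this out. The evidence comes from a viral receptor-binding domain and may not carry over to scFvs, but your screen alone could not tell such a failure from lost targeting.

For the liposome comparison, start with a uniform attachment:

1. Build all six fragments with the same C-terminal Avi-tag.
2. For each, bring 30 nmol to 100 µM in PBS with 7.5 µg BirA, 10 mM ATP, 10 mM magnesium acetate and 150 µM biotin. React for two hours at 30 °C, and wash out unused biotin in three buffer exchanges.
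3. Confirm that neutravidin shifts the band on SDS-PAGE. Add it in threefold excess once the heated sample has cooled.
4. Make one streptavidin-liposome stock. Explore parent loadings on either side of 4 nM at 1 µM total lipid, then apply the best loading to every fragment.
5. Measure HER2 capture, subtracting each fragment's own blocker-only signal.

If the schedule rules out recloning, try NHS-biotin at two to five equivalents for two hours at 22 °C and tune from there. Plan for considerably fainter signals, and stay well away from 100 equivalents, which can wipe out binding.

Advance the most stable fragment that binds well in this comparison. If you want direct coupling for the final product, validate that single conjugate in the drug-loaded formulation and keep the chemistry if it binds.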